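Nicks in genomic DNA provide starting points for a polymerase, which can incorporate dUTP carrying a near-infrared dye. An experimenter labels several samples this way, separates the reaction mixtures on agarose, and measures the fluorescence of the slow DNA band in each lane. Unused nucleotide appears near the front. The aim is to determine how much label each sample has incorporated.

A detector sums everything fluorescent at one position. Incorporated label contributes S, and any dye-stock impurities migrating with DNA contribute B, giving I = S + B. Thus even an isolated band measures incorporation only when B is negligible. Since electrophoresis leaves the two together, separate them beforehand: pass each reaction through a P30 gel-filtration spin column and load the DNA that flows through. Expect to need this for CF680R-dUTP and some Atto680-dUTP batches. Evidence for other dyes is lacking, so check no-DNA and no-polymerase controls with and without cleanup.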